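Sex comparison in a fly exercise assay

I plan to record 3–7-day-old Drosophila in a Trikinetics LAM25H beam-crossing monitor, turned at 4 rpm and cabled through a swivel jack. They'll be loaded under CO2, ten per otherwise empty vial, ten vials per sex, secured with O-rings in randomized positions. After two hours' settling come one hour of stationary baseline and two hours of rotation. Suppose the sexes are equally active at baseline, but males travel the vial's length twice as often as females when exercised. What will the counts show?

Beam-crossing monitors were designed for flies walking in stationary tubes. They rely on the tube staying fixed relative to the beams, on uninterrupted power and data, and on crossings being mostly separate events caused by the animals' own movement. The question is whether rotation preserves those conditions.

Here the emitters, detectors and vials turn together, with O-rings preventing slippage and the swivel jack maintaining the connection. A fly resting on the wall therefore does not move relative to the beams. At 4 rpm, a turn takes 15 seconds, and the centrifugal acceleration at a radius of roughly 10 to 15 cm is only about 0.3% of gravity. Flies can readily keep their footing, and the changing direction of gravity prompts them to climb. Occasional falls or changes in ambient light could add counts, but they would need to rival the real crossings to substantially obscure a twofold difference. That is unlikely with secured vials, which also contain no food to come loose. A brief rotating run with empty vials would confirm the absence of instrumental counts.

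With ten flies per vial, simultaneous crossings can also merge into one count, and this would affect the more active males slightly more. However, each passage occupies the detection plane only briefly, so the likely effect is a modest compression of the ratio. Erasing the difference would require the detector to be occupied much of the time.

The counts should therefore be similar for the two sexes during the stationary hour, and roughly twice as high in male vials as in female vials during rotation, perhaps a little under twofold. That ratio applies to the total counts during rotation, with the vial as the unit of measurement. Subtracting the baseline first would give a different ratio.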